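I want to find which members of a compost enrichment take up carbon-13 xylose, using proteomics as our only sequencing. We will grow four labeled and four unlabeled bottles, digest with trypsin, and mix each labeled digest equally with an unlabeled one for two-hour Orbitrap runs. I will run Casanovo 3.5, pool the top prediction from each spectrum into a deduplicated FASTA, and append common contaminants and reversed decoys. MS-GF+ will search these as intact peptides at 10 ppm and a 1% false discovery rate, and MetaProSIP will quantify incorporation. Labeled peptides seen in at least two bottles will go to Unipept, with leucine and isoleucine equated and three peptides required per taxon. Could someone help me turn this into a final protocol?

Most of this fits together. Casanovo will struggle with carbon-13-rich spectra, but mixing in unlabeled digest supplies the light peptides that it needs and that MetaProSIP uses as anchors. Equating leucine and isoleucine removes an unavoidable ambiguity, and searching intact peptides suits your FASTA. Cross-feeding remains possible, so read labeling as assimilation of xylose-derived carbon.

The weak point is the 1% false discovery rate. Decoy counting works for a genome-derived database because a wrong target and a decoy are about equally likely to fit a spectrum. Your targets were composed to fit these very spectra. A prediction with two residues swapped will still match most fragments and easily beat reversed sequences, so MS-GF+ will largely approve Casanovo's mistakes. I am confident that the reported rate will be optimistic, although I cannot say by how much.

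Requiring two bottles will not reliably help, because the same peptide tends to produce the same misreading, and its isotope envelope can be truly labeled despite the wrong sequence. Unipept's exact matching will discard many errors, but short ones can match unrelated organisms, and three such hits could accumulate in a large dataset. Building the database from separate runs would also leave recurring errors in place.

When Unipept discards a misreading, what has become of the correct sequence for that spectrum? It may have been in the FASTA too, predicted from a cleaner scan, and lost to a same-mass variant. Errors could thus cost you real labeled peptides even when the final taxon list looks clean. Only removing the rival before searching gives the spectrum back.

Keep the cultures, mixing and acquisition, but admit only predictions scoring above 0.99. That figure comes from limited experimental evidence with Casanovo, and no argument would supply it. Unfiltered output can hold roughly ten wrong sequences per correct one, and tightening this far often increases the correct identifications. Since your community may behave differently, rebuild the database and rerun MS-GF+ and MetaProSIP at a few cutoffs on either side, because merely trimming an existing hit list would hide the gains. Choose the cutoff yielding the most replicated labeled peptides that match plausible reference proteins. Then assign taxa as you proposed, reporting the decoy rate as nominal.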